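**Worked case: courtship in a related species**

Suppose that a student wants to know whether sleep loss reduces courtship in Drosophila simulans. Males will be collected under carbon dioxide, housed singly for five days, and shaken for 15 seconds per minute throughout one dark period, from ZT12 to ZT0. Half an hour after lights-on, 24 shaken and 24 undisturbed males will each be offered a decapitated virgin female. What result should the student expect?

Anaesthesia can depress courtship, but five days is ample for recovery.

The weaker point is that a single schedule is being asked to represent sleep loss in general. An animal's performance reflects both the length of a disturbance and the time of day, so one combination can miss an effect that another reveals. Any disturbance also has physical effects besides keeping the animal awake.

Here the combination is one night followed by a dawn test. In D. melanogaster, this leaves courtship near control levels, whereas 12 hours from ZT16 to ZT4 reduces it and 16 hours impairs it severely. Arousal at dawn might conceal moderate sleep pressure, but the idea is untested. The evidence comes from one strain, so for D. simulans a null result is only a suspicion. If it occurred, the student might wrongly declare the species resistant.

The check is to cross two durations with two end times: ZT12-ZT0, ZT16-ZT4, ZT8-ZT0 and ZT12-ZT4. Each end time needs its own undisturbed controls, with a 10-minute assay starting about 30 minutes after shaking stops. If ZT12-ZT4 produces a deficit, compare it with ZT20-ZT4 at 30 seconds per minute. Both deliver 240 minutes of actual shaking and finish together, so better courtship after the shorter window would implicate prolonged sleep loss over mechanical stress.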